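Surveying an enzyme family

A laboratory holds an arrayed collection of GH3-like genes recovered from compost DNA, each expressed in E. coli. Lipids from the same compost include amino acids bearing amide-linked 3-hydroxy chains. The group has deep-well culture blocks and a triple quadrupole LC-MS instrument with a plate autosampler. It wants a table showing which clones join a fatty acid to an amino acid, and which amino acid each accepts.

Build the survey around crude lysates. Extracting cell pellets is quicker, but active enzymes of this type may leave no detectable product in E. coli. Feeding fatty acids is an unreliable remedy, because uptake converts them to acyl-CoA.

Give every pairing of clone and amino acid two reactions, one with palmitate and one with the expected hydroxy acid. The hydroxy acid alone may respond so weakly that an active clone is discarded.

In glass vials, dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, then sonicate in Tris for 20 minutes. Bring to 200 µL with 100 µL lysate (about 1.5 mg/mL protein) and final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP and 10 mM MgCl₂. Include amino acid at 1 mM, an untested starting value. Incubate for 30–60 minutes at 30°C and extract by Bligh–Dyer.

Target a neutral mass equal to both substrates minus 18.011. Require absence from empty-vector reactions and dependence on ATP, magnesium and fatty acid. These conditions derive from a single enzyme, so check other chain lengths too.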